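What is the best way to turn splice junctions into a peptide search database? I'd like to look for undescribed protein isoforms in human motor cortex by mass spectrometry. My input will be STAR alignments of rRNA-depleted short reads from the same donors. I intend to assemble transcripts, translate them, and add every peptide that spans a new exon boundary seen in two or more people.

Run EASTR on each alignment before you assemble or translate anything. It removes suspect spliced alignments by checking how alike a junction's flanks are and how many copies the genome holds. STAR reports false introns between nearby similar repeats, and translating across them would add fictitious peptides to your database. Your libraries are especially exposed, with five to eight times the suspect share found in poly(A) cortex. Requiring two donors won't solve this, because these junctions recur, and they can be canonical or annotated too. Build the database from the filtered assemblies.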